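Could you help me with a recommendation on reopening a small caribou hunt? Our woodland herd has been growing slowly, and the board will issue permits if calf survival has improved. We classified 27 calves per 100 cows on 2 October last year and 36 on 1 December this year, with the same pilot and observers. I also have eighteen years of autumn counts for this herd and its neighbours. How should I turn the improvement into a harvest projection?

Observed calf:cow ratios can climb through autumn while calves are dying, possibly because mothers join visible groups late. Your 60-day delay could explain all nine extra calves, so settle that before projecting.

Regress your archived growth-period ratios on day of year and year, with a random herd intercept. Subtract 60 times the daily slope from 36, repeat at both confidence limits, and include both surveys' sampling error. Use your own slope, because evidence elsewhere is limited. Project harvest across that whole range. If it includes no gain, tell the board that improvement is not established.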